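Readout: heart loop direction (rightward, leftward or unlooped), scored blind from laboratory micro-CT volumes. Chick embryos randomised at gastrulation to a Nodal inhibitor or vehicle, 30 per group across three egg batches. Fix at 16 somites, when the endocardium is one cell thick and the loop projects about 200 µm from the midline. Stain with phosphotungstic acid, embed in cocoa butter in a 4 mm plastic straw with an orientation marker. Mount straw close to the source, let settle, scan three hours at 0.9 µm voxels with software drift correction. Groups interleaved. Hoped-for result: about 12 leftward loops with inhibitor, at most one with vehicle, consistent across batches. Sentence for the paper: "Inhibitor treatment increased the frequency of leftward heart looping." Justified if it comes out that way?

The sentence requires that loop direction be readable, that the volumes preserve handedness, and that the group difference be attributable to treatment.

The least secure assumption is that the mount stays still. Cocoa butter softens at around 30 °C, and a straw held near the source for three hours may warm. Settling and drift correction would not necessarily remove the resulting creep, and a few micrometres of movement could blur a one-cell endocardium. However, the score depends on a loop projecting about 200 µm, or more than 200 voxels. Even tens of micrometres of blur would leave its direction clear. Gross movement would give a visibly unreadable scan rather than a convincing reversed heart, and interleaving spreads that risk across both groups. Uneven staining or shrinkage likewise would not turn a rightward loop into its mirror image.

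An inverted image stack could do so, but there is an orientation marker, and a systematic inversion would make the vehicle hearts appear leftward too. Almost uniformly rightward controls would exclude it.

Developmental delay is another candidate. Embryos are matched at 16 somites, when looping direction is normally evident, and unlooped hearts have their own category, so delay should not inflate the leftward count. Randomisation and blind scoring address allocation and observer bias, while consistency across three batches argues against one abnormal batch of eggs.

Twelve of 30 against one of 30 gives a two-sided Fisher's exact probability of about 0.001, so chance is an unlikely explanation. Off-target drug action remains possible, but the sentence attributes the effect only to inhibitor treatment and makes no claim about mechanism.

If the results come out as described, the sentence is justified as written, and the experiment should proceed as planned.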